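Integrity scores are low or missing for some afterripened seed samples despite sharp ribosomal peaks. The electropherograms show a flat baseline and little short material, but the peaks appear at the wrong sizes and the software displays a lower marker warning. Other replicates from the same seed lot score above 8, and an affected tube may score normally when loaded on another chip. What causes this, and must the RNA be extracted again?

The software has most likely picked the wrong peak as the lower marker, and the RNA does not need extracting again. A misassigned marker shifts the size scale, so intact ribosomal peaks fall outside their expected windows and the score drops or is withheld.

Open the affected trace, compare it with a good well, manually assign the correct lower marker (25 nt on a Bioanalyzer), and reanalyze. The ribosomal peaks should return to their usual sizes.

If the marker is weak or absent, rerun the sample with fresh marker, checking the pipetted volume, mixing and bubbles. Should the same tube keep misbehaving, salt or seed polysaccharide may be disturbing migration. Dilute it in RNase-free water within the assay range, or use a cleanup column if that fails.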